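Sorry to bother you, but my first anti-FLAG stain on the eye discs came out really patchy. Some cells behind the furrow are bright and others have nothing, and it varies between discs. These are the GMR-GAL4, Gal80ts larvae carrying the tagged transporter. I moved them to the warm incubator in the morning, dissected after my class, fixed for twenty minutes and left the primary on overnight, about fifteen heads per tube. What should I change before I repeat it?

I'd first lengthen the induction. A morning shift probably gave only a few hours of warmth, which can leave scattered positive cells among blank neighbours, probably because cells escape Gal80ts repression at different times. Try 24 hours at 29 to 30 °C before changing much else.

These are the causes I'd consider, likeliest first:

1. The induction was too short or uneven. This gives bright cells right beside blank ones, and a newly made transporter may still be in ER specks around the nucleus, so look for those on your current slides. Check the incubator with a thermometer, use uncrowded vials, and start them in a water bath, since food warms slowly in air. Record the shift and dissection times.
2. The antibody didn't reach everything. This gives dim regions or a bright surface with a dark interior. Use five to eight heads in about 200 µl, invert them fully, clear away fat body and salivary glands, and rock gently with 0.3% Triton X-100 in the block and antibodies.
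3. Fixation varied. Twenty minutes in fresh 4% formaldehyde is fine, but collect heads in cold PBS for no more than about 20 minutes and make sure they all sink in the fixative.
4. The larvae differed in age or genotype. Pick wandering third instars, and select against balancers if either parent carries one. Wrong genotypes could explain wholly blank discs, but not patches within one.

To tell these apart in one go, stain unshifted larvae, your original timing and a 24 hour shift in parallel, adding rat anti-Elav to each. Even Elav with patchy FLAG points to expression, whereas both fading in the same places points to staining or fixation. Take z-stacks through the full cell height too, because the disc curves and a single plane can miss apical or perinuclear signal.

If FLAG is still patchy at 24 hours with good Elav, cross to GMR-GAL4 without Gal80ts and include UAS-GFP. Uniform GFP with patchy FLAG would suggest a variegating insertion, so try another line, or a transporter that is stable only in some cell types. Cells ahead of the furrow should stay blank throughout, giving you a built-in negative control.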